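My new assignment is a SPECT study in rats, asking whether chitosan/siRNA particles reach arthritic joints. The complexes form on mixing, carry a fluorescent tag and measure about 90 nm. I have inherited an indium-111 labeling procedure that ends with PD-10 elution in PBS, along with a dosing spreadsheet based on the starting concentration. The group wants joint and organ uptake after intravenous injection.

These particles depend on charge, and their last step exposes them to resin and PBS. That can create micron-scale aggregates, so injecting the eluate directly could strand activity in the lungs. I will put the pool through a sterile 0.22 µm PVDF membrane, expecting about four-fifths back, and measure its concentration against particle standards. The spreadsheet must then use volume = dose per kilogram × rat mass ÷ filtrate concentration. Chitosan may behave differently from the one platform behind this approach, so a nonradioactive run will check size, recovery and siRNA retention first.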